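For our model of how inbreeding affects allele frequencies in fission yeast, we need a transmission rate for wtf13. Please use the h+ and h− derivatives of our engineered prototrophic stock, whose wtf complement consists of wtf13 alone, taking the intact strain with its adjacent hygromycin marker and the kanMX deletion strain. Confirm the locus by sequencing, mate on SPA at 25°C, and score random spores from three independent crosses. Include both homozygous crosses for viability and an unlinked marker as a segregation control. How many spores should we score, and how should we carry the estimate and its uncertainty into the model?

The thing most likely to hide drive would be suppression by another wtf gene, but this stock has no others, and sequencing will confirm that wtf13 is intact. A marker that harmed germination could mimic drive, though that should show up in the homozygous viability crosses, while the unlinked marker would expose broader segregation problems. Surviving parental cells should be dealt with by the usual random spore treatment, and recombination between wtf13 and an adjacent marker ought to be negligible. Disomic spores could escape killing, but they would resist both drugs, so I can recognise them on the same plates.

I also wonder whether a rate from forced outcrossing belongs in an inbreeding model. I think it does, because drive acts in heterozygotes, and inbreeding mainly changes how often those form. The greater risk is treating a spore killer as though it made extra copies of itself. If it kills a fraction k of noncarriers and spares carriers, transmission among survivors is t = 1/(2 − k), and heterozygotes yield 1 − k/2 times the normal number of viable spores. Leaving out that loss would overstate its spread.

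With 900 spores, the binomial 95% interval is about two percentage points either way at 90% transmission, and just over three at worst. Beyond that, I suspect differences between crosses would matter more than counting error, and three crosses can estimate those only roughly.

I will run the experiment as designed and score 300 colonies from each cross, calculating t from those resistant to just one drug and reporting double resistants separately. I will fit a beta-binomial model with a weakly informative prior on variation between crosses, convert each posterior draw to k = 2 − 1/t, and run those draws through every inbreeding level. The resulting median trajectories and 95% intervals will describe unsuppressed wtf13 under these mating conditions.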